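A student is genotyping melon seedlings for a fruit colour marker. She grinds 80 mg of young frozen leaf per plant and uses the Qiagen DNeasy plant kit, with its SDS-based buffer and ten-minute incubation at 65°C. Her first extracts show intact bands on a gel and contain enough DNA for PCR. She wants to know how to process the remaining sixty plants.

She should continue with the kit's standard protocol, including the 65°C incubation.

**Question 1. When can heated lysis cost DNA?**

It can do so when young eudicot crop leaves, including melon, are extracted with the CTAB-based Norgen column kit. There, ten minutes at about 25°C often recovers around half as much again. Heat may dissolve polysaccharides that interfere with column binding, although that explanation is unproven.

**Question 2. Which fact decides her case?**

Her buffer is based on SDS. Young melon leaves might suggest cooler lysis, but the advantage is not known to carry over to this chemistry, and omitting heat could lower her yield. Evidence on SDS kits is limited, and it gives her no reason to change. For an unfamiliar kit, the safety data sheet helps identify the detergent.

**Question 3. What should she do at the bench?**

She should grind each leaf finely, lyse for ten minutes at 65°C, and complete the column steps as directed. She should then measure each eluate by fluorometry and dilute it to her PCR working concentration.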